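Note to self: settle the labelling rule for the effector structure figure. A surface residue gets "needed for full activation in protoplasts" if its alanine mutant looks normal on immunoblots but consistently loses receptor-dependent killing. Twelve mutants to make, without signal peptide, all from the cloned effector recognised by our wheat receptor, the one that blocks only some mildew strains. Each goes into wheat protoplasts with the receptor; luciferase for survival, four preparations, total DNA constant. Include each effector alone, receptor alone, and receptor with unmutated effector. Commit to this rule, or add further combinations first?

The label says that changing a residue reduces activation in this assay, so the question is what else could make a mutant appear to lose killing. Poor expression or degradation is the obvious candidate, and your immunoblot condition excludes those mutants. Unequal DNA loads are dealt with by holding the total constant, and an unlucky transfection is unlikely to produce a consistent loss across four preparations.

Luciferase can also fall for reasons unrelated to recognition. Each effector alone reveals whether it is toxic or disturbs the reporter, receptor alone shows any autoactivity, and receptor with unmutated effector defines the full response. Together these let you read a recovery of signal as reduced receptor-dependent killing. Omitting the signal peptide throughout keeps the proteins inside the cell and treats mutant and parent alike.

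A normal band does not prove normal folding, and an alanine could disturb local structure without ever touching the receptor. That would matter if the figure said "contact residue" or "binding interface". A residue that holds the surface in a recognisable shape is still needed for full activation, so your wording survives. Conversely, strong expression might mask a mild defect, but the rule makes no claim that unlabelled residues are dispensable.

The receptor's blocking only some mildew strains might tempt you to add other effector variants or receptor alleles. Yet all twelve mutants derive from one effector that this receptor recognises, and each is compared with that parent. Differences among strains cannot explain a loss within that comparison. Further pairings would tell you about specificity, and infection experiments would tell you about resistance in plants, but neither would change which residues meet a label explicitly confined to protoplasts.

The combinations you have listed already support what the figure will say. Commit to the rule and make the twelve mutants.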